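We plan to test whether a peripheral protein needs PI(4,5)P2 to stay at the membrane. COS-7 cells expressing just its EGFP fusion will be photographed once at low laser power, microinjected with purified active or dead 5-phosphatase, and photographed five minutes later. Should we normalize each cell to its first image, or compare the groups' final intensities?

Bleaching is the usual worry, but two gentle exposures make it negligible.

The subtler question is whether your reference has already been perturbed, because normalization erases whatever happened beforehand. Supposedly silent reagents can act, as when a negative-control antigen complex stimulates T cells at high doses with dendritic cells present. In rapamycin-based depletion, the pre-expressed Lyn11-FRB anchor can itself lower a protein's membrane localization, unseen by dead-enzyme controls or normalized traces.

That requires depletion machinery to be present at baseline. Your cells have no anchor, and receive enzyme only after the first image.

So normalize, which removes differences in brightness between cells. Divide each cell's final membrane signal by its initial value, and compare active with dead enzyme as usual.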